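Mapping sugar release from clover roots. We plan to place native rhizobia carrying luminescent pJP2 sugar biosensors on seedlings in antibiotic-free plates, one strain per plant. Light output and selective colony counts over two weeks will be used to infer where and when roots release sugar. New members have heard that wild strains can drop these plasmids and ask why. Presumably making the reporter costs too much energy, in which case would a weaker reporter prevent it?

Some wild bean Rhizobium strains do lose the pJP2 derivative pGM01 without selection, from roughly a fifth to a half of their cells within 20 generations. A reference strain keeps it, and most strains show no loss. That pattern does not tell us the mechanism. Reporter cost is only a conjecture, so a weaker reporter cannot be counted on to help. Our clover strains and sensors may or may not be affected, but a cell without its sensor makes no light, and fading could be misread as reduced sugar release.

1. Test every combination of host and sensor. Grow it alone without antibiotic for about 20 generations, plate nonselectively, and patch about 100 colonies onto antibiotic. The fraction that grows is the retention. This step matters most, because stability in one host does not establish it in another.

2. If counts or light decline on plants, recover bacteria without antibiotic from singly inoculated roots and patch those colonies too. Broth may not reproduce conditions on the root.

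3. If retention is near 100% in these checks, accept the selective counts and interpret the light alongside them. A strain that keeps its sensor can still dwindle, which also dims the root.

4. If the plasmid is lost, record selective counts as minimums for the population. Try a chromosomal marker validated against the unmarked parent, or identify nonselectively grown colonies by strain-specific PCR. This helps distinguish missing bacteria from missing sensors, but it does not restore the lost signal.

5. If plants nodulate, examine dark nodules before concluding that they lack sugar. Their occupants might no longer carry the sensor, so recover and patch them as above.

Build the sugar map with hosts that keep their sensors, and leave fading signals from unstable hosts out of the estimates of release.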